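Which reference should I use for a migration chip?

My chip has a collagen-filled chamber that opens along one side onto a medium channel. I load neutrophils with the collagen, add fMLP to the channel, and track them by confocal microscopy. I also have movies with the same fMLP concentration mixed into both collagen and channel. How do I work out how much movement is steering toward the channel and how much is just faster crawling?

Best answer: Add chips with no fMLP and chips with fMLP only in the collagen, and judge steering against those.

Your matched chips look like a natural zero, but equal added concentrations need not mean equal free concentrations. If collagen holds some fMLP, a shallow gradient still points toward the channel. Subtracting the resulting drift would discard real chemotaxis, and weak responses would suffer most.

Define v as mean displacement toward the channel per unit time, using the same frame interval and analysis window throughout. Confirm that v is near zero without fMLP. Then calculate v(channel only) − v(no fMLP) for each donor, with a confidence interval across donors. The collagen-only chips should give negative v, although the magnitude may differ because exposure histories differ.

For faster crawling, or chemokinesis, calculate speed(matched) − speed(no fMLP).

Evidence for this drift is limited to one droplet system, and adsorption is unproven, so measure and report v(matched) in your chip. If it shows no drift, or you verify that free fMLP is uniform, subtracting it is reasonable.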